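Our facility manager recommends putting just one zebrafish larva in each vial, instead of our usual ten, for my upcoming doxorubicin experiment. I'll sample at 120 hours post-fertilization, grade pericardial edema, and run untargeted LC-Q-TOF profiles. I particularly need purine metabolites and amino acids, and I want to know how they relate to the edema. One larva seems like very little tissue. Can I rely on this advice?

You can rely on it to keep each profile attached to an edema grade. That matters because severely abnormal larvae are metabolically different from their exposed siblings, and a mixed vial averages them together.

You can't take coverage for granted. On a sensitive Q-TOF, one larva of that age can deliver about as many quality-filtered features as ten, but findings differ from lab to lab. A similar total also doesn't guarantee that your purines are included.

Take one clutch at 120 hours and prepare about five single larvae and five pools of ten. Freeze-dry them, bead-mill in 500 µL of 80% isopropanol, and centrifuge. Run both kinds with blanks, repeat injections and dilutions. See which features clear the blanks and track dilution, then compare precision, especially for your purines and amino acids.

If singles measure those acceptably, follow the advice and freeze 8–12 graded survivors per condition separately, both with and without edema. If they lose them or are too noisy, pool the fewest larvae that work, within one edema grade.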